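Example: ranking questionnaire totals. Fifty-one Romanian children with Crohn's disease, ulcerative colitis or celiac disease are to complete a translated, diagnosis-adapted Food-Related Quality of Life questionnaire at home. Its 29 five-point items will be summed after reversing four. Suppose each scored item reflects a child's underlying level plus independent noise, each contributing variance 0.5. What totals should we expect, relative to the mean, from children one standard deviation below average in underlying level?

An underlying variance of 0.5 corresponds to a standard deviation of about 0.707 points per item. A child one standard deviation below average carries that deficit into all 29 scored items, while the noise averages zero, so the expected shortfall is 29 × 0.707, or about 20.5 points.

If the totals nevertheless ranked children wrongly, despite complete forms and correct scoring, one possible cause would be that the translated, adapted items did not consistently measure the same thing. The stated model sizes this concern. Any two items correlate at 0.5, and summing gives a shared variance of 29² × 0.5 = 420.5 against a noise variance of only 29 × 0.5 = 14.5. Reliability is therefore 420.5/435, or about 0.97. For it to fall even to 0.80, the average correlation between items would have to drop to about 0.12. That would require a widespread failure of the items, far beyond a few awkward translations, and it contradicts the supposition given.

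A less visible cause would be an influence shared across a child's answers, such as a parent helping at home. This would not average out and could even improve apparent internal consistency. To rival the underlying differences, however, it would need to shift answers by roughly 0.7 points across the whole form, and by different amounts in different families. Nothing here indicates that, and the assumption of independent noise excludes it from this calculation.

These children should therefore have totals averaging about 20.5 points below the mean, with a standard deviation of about 3.8 points around that value. Assuming approximately normal noise, about 95% would fall between 13 and 28 points below the mean. Since the overall standard deviation of totals is about 20.9, their expected position is 0.98 standard deviations below average, so the totals closely preserve their underlying standing.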